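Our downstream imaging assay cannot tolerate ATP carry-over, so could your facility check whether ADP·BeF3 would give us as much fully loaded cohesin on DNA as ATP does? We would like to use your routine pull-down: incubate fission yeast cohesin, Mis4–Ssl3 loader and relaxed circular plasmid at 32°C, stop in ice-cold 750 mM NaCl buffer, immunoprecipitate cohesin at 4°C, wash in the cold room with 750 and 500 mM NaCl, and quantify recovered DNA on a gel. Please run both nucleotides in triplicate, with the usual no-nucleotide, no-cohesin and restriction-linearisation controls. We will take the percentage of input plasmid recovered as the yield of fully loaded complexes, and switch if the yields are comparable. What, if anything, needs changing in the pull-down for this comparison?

The comparison depends on salt-resistant DNA recovery meaning the same thing with both nucleotides. If ADP·BeF3 supports complete loading, it should give nucleotide-dependent, cohesin-dependent recovery of circular plasmid that is lost on linearisation. The concern is whether incomplete loading could give that pattern too.

Sticking to beads is covered by the no-cohesin control, and nucleotide-independent binding by the no-nucleotide control. However, ADP·BeF3 mimics bound ATP without allowing the hydrolysis cycle to finish. It can therefore hold the ATPase heads engaged, with DNA clamped between cohesin and Mis4. With ATP this intermediate is transient, whereas with the analogue it could be the main product.

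Would 750 mM NaCl remove it? That should disrupt ordinary electrostatic binding, but clamped DNA is enclosed by protein, and its release may require the nucleotide to leave and the heads to separate. Every step from the stop onwards is cold, which could slow that opening enough to preserve the intermediate. Washes that are adequate for ATP reactions may therefore overcount loading with the analogue.

Linearisation comes closest to resolving this, since retention of linear DNA would expose a tight grip. Loss of linear DNA is less informative, because in high salt it could slide out of a closed clamp just as it slides out of a fully loaded ring. If digestion is done on the beads, the warmer incubation could itself release the clamp. All three controls could thus behave properly, with matching yields in triplicate, while the two reactions contain different products.

What should separate them is their stability once the clamp is free to open. A fully loaded ring should retain circular DNA in warm, high-salt buffer without nucleotide, whereas DNA held only by the clamp should escape.

I would therefore add one step to both arms. After immunoprecipitation, incubate the beads at 32°C for about 30 to 60 minutes in 750 mM NaCl with EDTA and no nucleotide or BeF3, then wash and quantify. Keep half of each sample on the routine cold protocol, so that the ATP pair shows how much properly loaded material the warming costs. Switch only if ADP·BeF3 recovery is comparable to ATP recovery after the warm salt incubation.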